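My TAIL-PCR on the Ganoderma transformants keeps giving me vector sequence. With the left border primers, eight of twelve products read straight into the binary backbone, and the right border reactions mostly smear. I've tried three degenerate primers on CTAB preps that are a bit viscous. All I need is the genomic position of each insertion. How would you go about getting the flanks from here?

Those eight products most likely reflect left border read-through, which is common with Agrobacterium. The genomic junction then lies further into the backbone, so more degenerate primers won't help. I would switch to whole-genome sequencing, using 150 base paired reads at about 30-fold coverage, or roughly 1.5 to 2 Gb per strain. Double that for dikaryons. Map to the genome plus the entire binary vector, find the split reads and pairs linking the two, and confirm each junction by PCR.

Clean the DNA first, because the viscosity is probably polysaccharide and may explain the smears. Use young, washed mycelium and CTAB with 1.4 M NaCl, followed by a plant DNA column. Also run a PCR for an Agrobacterium chromosomal gene, since surviving bacteria would give the same backbone reads. Subculture any positives on cefotaxime before extracting again.

If sequencing is too expensive, check whether the other four products already contain flanks, then try inverse PCR from the right border. Digest with an enzyme that cuts a known site inside the T-DNA, self-ligate at about 2 ng/µl, and amplify with nested outward primers between that site and the border. Try two or three enzymes separately.

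If that also returns vector, suspect tandem copies. Nanopore reads are the best fallback for those, or for insertions in repeats.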